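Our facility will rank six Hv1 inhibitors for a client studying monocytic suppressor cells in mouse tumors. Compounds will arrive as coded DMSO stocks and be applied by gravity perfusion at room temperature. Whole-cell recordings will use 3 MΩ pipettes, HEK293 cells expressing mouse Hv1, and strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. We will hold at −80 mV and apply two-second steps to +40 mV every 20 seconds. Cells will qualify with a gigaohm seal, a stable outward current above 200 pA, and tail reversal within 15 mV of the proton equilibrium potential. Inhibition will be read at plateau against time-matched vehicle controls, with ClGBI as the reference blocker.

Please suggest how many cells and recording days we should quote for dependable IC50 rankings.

Cell numbers here depend mainly on how close the potencies are. Assuming a between-cell standard deviation of about 0.2 in log IC50, six cumulative concentration series per compound should separate threefold differences dependably, while differences below twofold will often remain ties. That scatter is a planning estimate, and slow blockers may need extra cells to cover all concentrations.

The recording design is sound. The proton equilibrium potential is near −70 mV, so the reversal criterion should exclude badly leaky or poorly buffered cells. Strong buffering and 20-second intervals limit proton depletion, and should also blunt pH shifts from weakly basic compounds. Time-matched vehicle covers rundown and DMSO, while reading at plateau accommodates slow entry.

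What the vehicle cannot reproduce is anything that arrives in a stock alongside the compound. Hv1 is inhibited by external zinc at around micromolar concentrations or below at pH 7.4, and synthetic compounds can carry residual metals that routine purity checks miss. Your solutions, as described, contain no chelator. A compound tested at 30 µM with one mole percent zinc would deliver 0.3 µM, potentially enough to slow opening and reduce the current at +40 mV. That inhibition would be dose-dependent and reproducible, and ClGBI would behave normally throughout. Most stocks are probably clean, but coded samples give you no way to judge, and more cells would only tighten a misplaced ranking. Chelation is cheap protection, with magnesium available to support seals.

I would quote about 66 qualifying cells over 20 recording days. That covers six for each inhibitor and ClGBI, twelve vehicle cells and twelve for range finding, at roughly four successful cells daily with three days in reserve. Include 1 mM EGTA in every external solution, using magnesium as the divalent ion and adjusting pH afterward. Promise the client a ranking under these recording conditions, with unresolved pairs reported as ties.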